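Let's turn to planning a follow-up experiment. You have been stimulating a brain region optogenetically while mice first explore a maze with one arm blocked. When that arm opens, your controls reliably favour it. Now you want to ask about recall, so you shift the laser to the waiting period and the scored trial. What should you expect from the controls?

You will be tempted to say that nothing changes, since they have no opsin. But they still have eyes. With flashes continuing through the wait and the scoring, controls can lose their entire preference, and then your experimental mice have nothing to fall below. We suspect distraction, although the evidence is sparse.

So pencil in 50–55%, whatever you saw before. Try the new timing on opsin-free animals first, and go ahead only if they are convincingly above 50%. If every group ends up at chance, the assay has failed and says nothing about recall.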